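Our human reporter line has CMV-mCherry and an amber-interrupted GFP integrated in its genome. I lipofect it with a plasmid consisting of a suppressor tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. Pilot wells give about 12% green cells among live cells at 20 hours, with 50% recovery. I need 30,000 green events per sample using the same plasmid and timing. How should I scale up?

You can scale directly from your pilot. A CMV marker becomes a concern when it shares a transfected plasmid with a Pol III gene, where its Pol II activity can sharply lower the number of cells showing readthrough. Your mCherry is in the genome, and your plasmid carries no Pol II cassette. That problem does not arise here, so you need no redesign or special allowance.

1. Calculate the harvest by dividing the desired events by the product of positive fraction and recovery. For you, 30,000 ÷ (0.12 × 0.5) gives 500,000 cells per sample.
2. Add your ordinary cushion for variation between transfections. A sensible way is to repeat the calculation with the lowest fraction among your pilot wells.
3. Choose a vessel that will yield that many cells at harvest. Seed at the same density per unit area as before, using healthy cultures of similar passage number.
4. Increase DNA, lipid and medium in proportion to growth area. Keep the ratio of DNA to lipid and the complex formation time unchanged.
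5. Include cells given an empty backbone to establish background GFP readthrough. Prepare the usual unstained and single-color controls for instrument setup, and use a viability dye.
6. Harvest at 20 hours with the same detachment and washing procedure, since your recovery estimate depends on that handling.
7. Gate on live single cells and set the green threshold from the empty-backbone sample. Expect to acquire about 250,000 live cells to reach 30,000 positives. Report both the positive percentage and the median brightness of those cells.
8. Repeat the transfection on separate days to obtain independent replicates.

Check the green fraction in your first full-size sample, as changing vessels can shift transfection efficiency. If it differs, put the new value into the same calculation and adjust the remaining harvests.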